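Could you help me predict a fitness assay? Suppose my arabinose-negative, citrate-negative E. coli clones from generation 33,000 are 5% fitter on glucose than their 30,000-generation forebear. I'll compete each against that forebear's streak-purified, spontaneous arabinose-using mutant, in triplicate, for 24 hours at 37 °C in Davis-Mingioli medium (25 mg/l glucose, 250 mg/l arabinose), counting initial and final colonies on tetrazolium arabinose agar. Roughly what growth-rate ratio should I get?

The 250 mg/l arabinose in your competition medium stands out. It is ten times the glucose, and only the marked forebear can use it. The marker is normally close to neutral because arabinose appears only in the indicator plates.

Your clones will gain slightly while the glucose lasts, then stop growing. The forebear will switch to arabinose, with ample time in 24 hours to use most or all of it. Assuming equal starting numbers and a 100-fold dilution from glucose-only cultures, your clones will increase roughly 110-fold and the forebear roughly 2,000-fold. The ratio of realized growth rates is then ln(110)/ln(2,000), or roughly 0.6. Your fitter clones will look much less fit in all three replicates, and the final plates will show only about one red colony in twenty.

Leave arabinose out of the liquid medium for both preconditioning and competition, keeping it in the tetrazolium agar. Also compete the marked forebear against its unmarked parent to confirm neutrality. You should then get about 1.05.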